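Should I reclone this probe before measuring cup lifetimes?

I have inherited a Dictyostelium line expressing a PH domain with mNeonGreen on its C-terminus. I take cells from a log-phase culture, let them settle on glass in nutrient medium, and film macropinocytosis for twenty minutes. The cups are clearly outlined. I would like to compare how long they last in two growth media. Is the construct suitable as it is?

Yes, keep it. The concern with this design arises during multicellular development, when mNeonGreen with its own C-terminus exposed can go largely dark by the slug stage. Reports of that are mixed, so anyone moving to slugs should check against an Achilles fusion.

Your cells come from log phase and stay fed throughout the movie, and the design works in growing cells. Hold the imaging settings constant, subtract the background for each medium, and time each cup from its appearance to its closure.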